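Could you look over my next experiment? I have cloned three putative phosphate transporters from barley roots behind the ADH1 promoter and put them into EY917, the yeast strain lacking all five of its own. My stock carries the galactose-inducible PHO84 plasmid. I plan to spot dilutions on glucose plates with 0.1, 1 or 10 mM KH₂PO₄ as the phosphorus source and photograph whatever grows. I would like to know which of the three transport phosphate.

Pour a second, matched series containing 1 mM glycerol-3-phosphate (G3P). Your current plates require each barley protein to supply all the cell's phosphorus, so a weak transporter could look inactive. G3P sustains basal growth, on top of which a small uptake of inorganic phosphate (Pi) may show.

Add a zero-Pi plate to both series, balance potassium with KCl, and leave out galactose. Add filter-sterilized G3P after the medium cools. Every plate needs the mutant with empty vector, the mutant with a known transporter, and wild type with empty vector.

Pregrow in selective medium with 1 mM G3P, wash, and starve of phosphorus for four hours. Spot 5 µL of tenfold dilutions from OD₆₀₀ 0.5. At 28°C, read G3P plates around day three and the others through day six.

Rescue on Pi alone is your strongest evidence. Outgrowing the empty vector only with G3P suggests weak transport, provided the advantage depends on Pi. Confirm with liquid growth and phosphorus per dry mass, and use radiolabeled Pi uptake for proof.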